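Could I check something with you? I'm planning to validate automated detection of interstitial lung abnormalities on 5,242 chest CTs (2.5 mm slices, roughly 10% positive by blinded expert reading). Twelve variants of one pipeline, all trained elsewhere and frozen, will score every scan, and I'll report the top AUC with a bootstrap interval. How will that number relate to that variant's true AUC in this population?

The AUC measures how often an expert-positive scan outranks an expert-negative one, using scores that respond to lung density and texture. Dependent atelectasis, poor inspiration and motion can mimic interstitial abnormalities, while 2.5 mm slices can blur fine reticulation. These effects may limit performance, but they belong to the variant's true AUC against expert reading in this population, so they create no gap between that value and its estimate.

Choosing the best of twelve can create a gap, because the winner benefits partly from favourable sampling noise. With about 520 positives and 4,700 negatives, an AUC around 0.85 to 0.90 has a standard error of roughly 0.01. The best of twelve equally good, independent models would sit about 1.6 standard errors high on average, or roughly 0.016. Variants of one pipeline, however, tend to succeed and fail on the same scans. A correlation of 0.8 to 0.9 between their estimates cuts the optimism to roughly 0.005 to 0.007, and real differences in quality reduce it further. Because the models are frozen, there is no additional fitting to these scans.

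If none of the variants detected anything related to the abnormalities, their AUCs would cluster around 0.50 with a standard error near 0.013, and the winner would reach only about 0.52. Selection therefore cannot manufacture good performance in a sample this large.

The reported AUC should be close to that variant's true AUC in this population, with an expected overstatement of roughly 0.005 and probably less than 0.01. That is small beside a 95% bootstrap interval of roughly ±0.02, although the interval ignores selection and may cover slightly less often than stated. Reporting it as the best of twelve, with the other results alongside, is sound, even though the winner may not be truly better than its closest rivals.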